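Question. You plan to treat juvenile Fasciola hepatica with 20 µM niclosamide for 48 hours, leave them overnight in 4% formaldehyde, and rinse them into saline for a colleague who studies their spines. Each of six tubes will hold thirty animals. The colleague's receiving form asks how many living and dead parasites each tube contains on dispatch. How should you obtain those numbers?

Model answer. It is tempting to distrust a simple count, because appearance can suggest that a process is complete when its last steps have not occurred. Niclosamide is a case in point: it can stop all movement while juveniles live on for days, so counting still animals as dead overstates killing.

That error requires animals that could still be alive when counted. These will have spent a night in formaldehyde, which cross-links their proteins and kills them, whatever the drug did beforehand. No paralysed survivors remain to be misclassified.

An ordinary count under a dissecting microscope is therefore sufficient, with no live/dead stain. Count the juveniles in each tube after rinsing, enter zero living, and record the total as dead. Describe them on the form as niclosamide-treated and killed or preserved by formaldehyde fixation.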